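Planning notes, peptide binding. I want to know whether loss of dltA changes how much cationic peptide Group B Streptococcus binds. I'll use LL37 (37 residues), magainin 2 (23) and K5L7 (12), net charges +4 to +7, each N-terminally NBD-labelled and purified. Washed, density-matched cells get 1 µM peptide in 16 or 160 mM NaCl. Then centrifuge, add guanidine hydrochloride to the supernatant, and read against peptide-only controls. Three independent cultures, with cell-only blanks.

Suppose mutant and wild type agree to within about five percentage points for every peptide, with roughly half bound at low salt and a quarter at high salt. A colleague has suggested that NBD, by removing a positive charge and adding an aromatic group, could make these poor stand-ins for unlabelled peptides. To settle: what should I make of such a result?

What I'm actually measuring is the NBD left in the supernatant, so binding is inferred from disappearance. Guanidine should largely remove brightness differences due to peptide folding or aggregation, and the cell-only blanks cover fluorescent material shed by the bacteria. If the cells bound nothing, both strains would read like the peptide-only controls. Could loss to plastic imitate binding? Provided those controls go through the same tubes and spin, that loss is largely accounted for. It would take a large, cell-dependent artefact to remove half the peptide, and the fall at higher salt is what I'd expect from electrostatic binding.

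Could a real strain difference be hidden? With a quarter to a half bound, I'm well away from both background and complete depletion. Treating binding as simple partitioning, doubling the affinity would take 50% bound to about 67%, and 25% to 40%. I would see either. Five percentage points corresponds to only roughly a 20–30% change in the bound-to-free ratio.

My colleague is right that NBD removes the N-terminal charge and adds some hydrophobicity, which could shift absolute binding, especially for the short K5L7. But both strains receive the same molecule. To erase a difference, the label would have to overwhelm the charge dependence of three quite different peptides, including one of 37 residues. They all remain clearly cationic, and their binding still halves with added salt, so one small aromatic group is unlikely to be controlling it.

I would therefore take the result at face value: loss of dltA makes little or no difference to the total amount of these peptides bound at 1 µM, at either salt concentration. That probably holds for the unlabelled peptides too, though their absolute percentages may differ. Since I'm measuring total cell association, the strains could still differ in how much peptide reaches the membrane or how readily they are killed.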